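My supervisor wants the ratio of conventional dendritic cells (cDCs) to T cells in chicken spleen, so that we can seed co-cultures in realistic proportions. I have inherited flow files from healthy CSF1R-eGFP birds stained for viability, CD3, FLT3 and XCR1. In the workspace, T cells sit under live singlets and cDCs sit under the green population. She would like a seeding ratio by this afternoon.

My numerator is the weak point. The green parent gate drops cDCs that barely express the transgene, though their surface CSF1R is undiminished. I would end up seeding about a fifth too few.

I will move the FLT3 versus XCR1 plot up to all live singlets, count the FLT3-high XCR1-positive cluster, and divide by the T cell count from the same file. Simply scaling the old ratio will not do, because that fifth is a tentative figure. Afterwards, I can note how many of each bird's cDCs are green, purely as description.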